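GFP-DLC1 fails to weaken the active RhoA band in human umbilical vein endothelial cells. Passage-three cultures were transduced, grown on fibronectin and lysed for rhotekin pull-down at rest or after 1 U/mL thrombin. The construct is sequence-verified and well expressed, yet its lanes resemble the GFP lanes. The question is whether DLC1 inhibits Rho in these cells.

This may be a false negative, because DLC1 can block basal membrane Rho activation while sparing total RhoA-GTP. Coexpress the active-Rho relocation sensor dT-2xrGBD and follow it by total internal reflection fluorescence microscopy, sampling every 10 seconds from 3 minutes before thrombin to 12 minutes after. Normalize background-corrected footprint intensity to each cell's baseline, watching for retraction. Local inhibition is supported if GFP and catalytically dead controls rise by about 2 minutes while DLC1 stays flat. The supporting data are sparse, so size the experiment with a pilot.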